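A microbiologist seeing one band on a pulsed-field gel would naturally count one plasmid. Yet a large circular plasmid, once opened by a nuclease, can land on a linear plasmid of similar size. Plasmid-specific probes reveal both. In any separation, one position can hold several occupants.

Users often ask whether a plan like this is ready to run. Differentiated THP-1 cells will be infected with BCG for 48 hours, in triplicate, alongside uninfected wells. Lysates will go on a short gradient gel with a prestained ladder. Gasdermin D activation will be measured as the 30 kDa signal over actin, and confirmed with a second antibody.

We would amend it first. Identity here rests on position, which related molecules can share. Your 30 kDa signal corresponds to the plasmid band, and could overstate activation by including another fragment. Unlike a plasmid-specific probe, your second antibody may see both occupants.

Mycobacteria-infected THP-1 cells can produce a 30–32 kDa doublet that two different antibodies detect, with only the upper band matching the pore-forming fragment. Please add a lane of differentiated THP-1 cells treated with LPS (100 ng/mL, four hours) and then nigericin (20 µM, 30 minutes). Load 20 µg per lane on a 12% Bis-Tris gel, run it far enough to separate bands 1–2 kDa apart, and quantify only the band aligned with that control.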